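Picture the end of an assembled stretch of DNA, hanging beyond its last match to the other parental copy. FALCON-Phase, which sorts the two copies, silently cuts that end off. Such ends probably mark structural differences, and genes within them can then seem to be missing from the animal altogether.

Now picture the pellet from worms homogenised without detergent. It contains membranes, along with their attached proteins, and it goes in the bin. If a mutation moves a protein onto those membranes, a blot of the remaining liquid reports a loss that never occurred.

Both times, something seems absent because its condition kept it out of the measured portion. Take that thought to the lung.

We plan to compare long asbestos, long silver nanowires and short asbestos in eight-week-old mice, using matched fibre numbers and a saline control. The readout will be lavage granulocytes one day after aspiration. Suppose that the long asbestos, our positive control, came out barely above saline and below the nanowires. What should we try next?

You may want to raise the dose. But we have inspected only what could be rinsed out, and a stronger response can itself make material harder to retrieve. The lung is our clipped end, our discarded pellet. If asbestos congests it, cells may stay inside, and we would wrongly declare the control weak. That explanation is untested, and there is no software setting here that restores the loss.

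What we do know is that lavage can understate acute inflammation from long mineral fibres enough to reverse a ranking. So repeat the same dose and timing, with separate histology mice in each group. Fill their unlavaged lungs with 10% formalin, section all lobes, and score them blind. If asbestos shows severe lesions, distrust the lavage order, present both readouts, and do not rank it as milder.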